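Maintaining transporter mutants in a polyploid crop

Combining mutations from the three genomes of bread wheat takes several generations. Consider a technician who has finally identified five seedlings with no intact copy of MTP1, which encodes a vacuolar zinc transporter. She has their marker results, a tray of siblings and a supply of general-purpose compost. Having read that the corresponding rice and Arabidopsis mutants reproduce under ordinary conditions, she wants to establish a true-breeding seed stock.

Those species are poor guides here. Wheat relies on MTP1 to detain excess zinc in its stem nodes. Without it, unamended compost roughly triples floral zinc and can abolish fertility in both sexes. Soil half as rich restores stature without restoring selfed seed.

The technician should free the young roots of all compost by washing, then replant in equal measures of sand and perlite beside wild-type siblings. The essential ingredient of her feed, given thrice weekly to maturity, is its very low ZnSO₄ concentration of 0.005 µM. The millimolar components are KNO₃ (5), NaNO₃ (2), Ca(NO₃)₂ (1.5), MgSO₄ (1), KH₂PO₄ (0.5) and MES (2.5, pH 5.8). The micromolar components are FeEDTA (25), KCl (5), H₃BO₃ (1), MnCl₂ (0.6), CuCl₂ (0.2) and Na₂MoO₄ (0.1).

Experience with this treatment is narrow, so she should verify it shortly before anthesis. Anthers should be about 4 mm long, with pollen that iodine turns black. Alexander stain can redden dead pollen too. Siblings with one functional allele provide a fertile reserve, although she should budget at least 30 of their seeds per knockout wanted.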